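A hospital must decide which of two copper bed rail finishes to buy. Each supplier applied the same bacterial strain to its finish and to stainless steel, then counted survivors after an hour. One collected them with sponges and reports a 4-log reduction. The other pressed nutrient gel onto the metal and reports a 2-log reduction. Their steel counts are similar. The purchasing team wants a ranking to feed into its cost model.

A hasty ranking would credit the first finish with a hundredfold advantage that sampling alone could produce.

Suppose a surface carries H healthy and I injured cells. A method collects a fraction a, and a fraction r of the collected injured cells grow:

Count = a(H + rI).

On steel, I is small, so the methods differ only through a and nearly agree. On copper, I can dwarf H. Injured cells probably recover on gel but die during sponging and stomaching, so r dominates, and contact counts can be 100–1,000 times higher. This mechanism is inferred rather than proven.

Define G = mean log10(contact count) − mean log10(sponge count) for each material. Subtracting G(steel) from G(copper) cancels a, assuming similar collection from both metals. With efficacy E = mean log10(steel count) − mean log10(copper count), rearranging gives:

E(sponge) − E(contact) = G(copper) − G(steel).

Measure both finishes and steel by both methods, using separate, equal areas and matched timing, medium and incubation. Gaps involving blank sponge plates are lower bounds. Rank the finishes only within a method.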